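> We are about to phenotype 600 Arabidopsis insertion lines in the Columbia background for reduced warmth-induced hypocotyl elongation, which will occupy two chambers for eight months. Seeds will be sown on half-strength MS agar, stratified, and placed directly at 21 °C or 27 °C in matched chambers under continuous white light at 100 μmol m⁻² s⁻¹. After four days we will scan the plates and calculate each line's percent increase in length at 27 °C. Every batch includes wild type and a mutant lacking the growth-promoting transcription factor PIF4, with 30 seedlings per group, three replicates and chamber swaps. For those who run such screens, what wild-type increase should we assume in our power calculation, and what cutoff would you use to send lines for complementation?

The power calculation depends on how much of the wild-type increase reflects warmth signalling. Familiar increases of twofold or more are not guaranteed under this lighting. From knowledge of Arabidopsis, blue light acting through cryptochrome 1 restrains PIF4 and warmth-induced elongation. Continuous white light at this intensity could therefore leave four-day hypocotyls only 1 to 2 mm long, with a temperature difference of a few tenths of a millimetre, depending on the lamps.

A difference that small could also arise without the pathway of interest. Seeds placed directly at 27 °C may germinate and develop sooner, and several hours matter when growth has lasted only about three days. A signalling mutant could then show an increase, while a line that germinates poorly in warmth could look defective.

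Chamber differences are not a convincing alternative, because the swaps address them. Random measurement error is also manageable with 90 seedlings per condition, although plate effects will shrink only with the three replicates. Neither feature removes a developmental head start. The pif4 mutant can distinguish the explanations, since it should retain that head start while losing most of the specific response. However, it can only reveal a narrow screening window and cannot widen it. If wild type gained 30 percent and pif4 gained 15, a partial mutant would sit roughly 0.1 mm from normal, and false hits among 600 lines could easily outnumber real ones.

For the design as written, a modest increase of perhaps 20 to 40 percent is a reasonable guess, but too uncertain to justify eight months. Weak separation is a substantial risk, and removing blue light is likely to improve it.

The screen should move to continuous red light at about 50 μmol m⁻² s⁻¹, after a short replicated run of wild type and pif4 there. Roughly a doubling is a provisional expectation, to be replaced by the measured gap and between-plate variance. Lines should go to complementation when they reproducibly lose at least half the gap between their batch's wild type and pif4.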